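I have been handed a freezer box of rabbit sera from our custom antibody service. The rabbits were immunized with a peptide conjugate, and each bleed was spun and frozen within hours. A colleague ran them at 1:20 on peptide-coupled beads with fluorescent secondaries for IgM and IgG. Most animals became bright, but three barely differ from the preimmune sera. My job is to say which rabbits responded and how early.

Before I label anyone a nonresponder, I should remember that these sera probably retain complement. It can obstruct the secondary, hiding weak antibody while bright animals still look positive. Diluting further might uncover abundant IgG, but I could miss sparse IgM entirely.

The two- to tenfold suppression I have in mind applies to mouse serum, and other laboratories' experience is mixed. I need to check it in rabbits.

I will split early, peak, late and preimmune sera, including the three doubtful animals. One portion gets a single 30 minutes at 56°C before dilution. Both portions go on one plate at 1:20, 1:40, 1:80 and 1:160. A heated-to-unheated fluorescence ratio well above the preimmune ratio would suggest interference.

Heating may lift background, so each isotype, treatment and dilution needs its own cutoff: the mean plus three standard deviations of about 25 negatives. Antigen-free beads should stay quiet.

If weak samples separate better, I will rerun everything heated, probably at 1:20. Otherwise I will omit heating. Remaining negatives get reported as not detected.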